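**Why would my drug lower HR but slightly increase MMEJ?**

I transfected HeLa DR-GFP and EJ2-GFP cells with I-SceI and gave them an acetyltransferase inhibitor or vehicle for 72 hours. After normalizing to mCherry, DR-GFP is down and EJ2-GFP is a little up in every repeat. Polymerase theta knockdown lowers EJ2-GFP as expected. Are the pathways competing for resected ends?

**Best answer:** First repeat drug and vehicle in both lines without I-SceI, keeping dose and timing identical. A drug can produce GFP by itself and mask inhibition. Birabresib can in EJ2-GFP cells, although evidence beyond that case is lacking. Neither mCherry nor your knockdown tests for this.

If background stays level, your comparison is reasonable. If it climbs appreciably against your I-SceI signal, call the result confounded and switch to non-replicating plasmids cut in vitro, normalizing to intact versions under each treatment. They only approximate chromosomal repair, but get that answer before invoking competition.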